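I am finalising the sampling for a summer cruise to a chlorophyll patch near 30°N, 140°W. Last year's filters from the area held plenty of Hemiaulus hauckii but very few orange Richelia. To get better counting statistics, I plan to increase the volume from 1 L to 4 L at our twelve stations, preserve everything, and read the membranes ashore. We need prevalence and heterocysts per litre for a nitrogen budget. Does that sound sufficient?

Take an epifluorescence microscope to sea and score Richelia by shape in living, lightly crushed cells on glass. In these blooms the symbiont can fluoresce red only, matching the chloroplasts, and the membrane's optical interference masks it. Almost every host may be occupied while the filter suggests none is. Filtering more water will not correct that.

1. Continue filtering measured bottle volumes to count hosts by species. Orange Richelia in Rhizosolenia and H. membranaceus can be counted there too, although seeing it cannot confirm a zero in H. hauckii.
2. Add a gentle net haul at all twelve stations. Mount the catch in seawater and read it aboard, since you cannot assume preserved cells will work.
3. Pick H. hauckii from many chains and note the number of cells first. Then apply slight pressure to the coverslip and work the contents apart. Unbroken cells reveal only some of their symbionts.
4. View them through optics that admit red emission. A trichome with a terminal heterocyst counts whether it is red or orange. Log its colour and the heterocysts per host. A negative requires dispersed contents, and unreadable cells get their own column.
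5. Calculate prevalence as positive hosts over scored hosts. Then calculate heterocysts per litre as bottle hosts per litre × prevalence × mean heterocysts per positive host. Nearly universal occupancy and about two heterocysts per cell would be plausible, but use your own values.
6. Derive error estimates from variation between chains and hauls. State the assumption that net ratios apply at every bottle depth.
7. On arrival, and in each new water mass, compare filters with intact and crushed cells on glass. Populations may differ, and filters are adequate where symbionts are orange and all three agree.

Treat last year's low counts as unresolved. Your budget will also need separate nitrogen fixation measurements, because heterocyst abundance does not establish a rate.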